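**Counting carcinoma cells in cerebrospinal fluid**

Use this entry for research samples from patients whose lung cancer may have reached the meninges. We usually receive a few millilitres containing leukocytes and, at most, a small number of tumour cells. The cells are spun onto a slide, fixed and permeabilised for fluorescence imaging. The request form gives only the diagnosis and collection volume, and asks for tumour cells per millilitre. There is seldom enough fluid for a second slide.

1. Plan an indirect stain, because cytokeratin abundance is unknown. A directly labelled cocktail may show just one weakly expressing cell in ten, however many isoforms it recognises.
2. Prepare PBS with 1% BSA, 0.05% Tween 20 and Fc receptor block to limit background. Stain at room temperature.
3. Cover the cells with unlabelled CK3-6H5, AE1 and AE3, starting at 5 µg/mL, for 30 minutes. Rinse three times to remove free antibody.
4. Apply 10 µg/mL Alexa Fluor 488 anti-mouse IgG1 for 20 minutes. This step matters most, since several secondaries attach to each primary. Include 0.5 µg/mL DAPI and CD45-PE clone 5B1 at about 1:11. This clone is IgG2a, whereas an IgG1 substitute would attract the secondary to leukocytes.
5. Rinse three times, then divide the number of nucleated, green, CD45-negative cells by the volume processed. Use thresholds established with a dim line, donor leukocytes and a slide without cytokeratin primaries, since bright controls conceal undercounting.
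6. Report recovery from spiked fluid alongside the result, because the recipe's support comes from cell lines in blood. Cytokeratin-free cells remain undetectable.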